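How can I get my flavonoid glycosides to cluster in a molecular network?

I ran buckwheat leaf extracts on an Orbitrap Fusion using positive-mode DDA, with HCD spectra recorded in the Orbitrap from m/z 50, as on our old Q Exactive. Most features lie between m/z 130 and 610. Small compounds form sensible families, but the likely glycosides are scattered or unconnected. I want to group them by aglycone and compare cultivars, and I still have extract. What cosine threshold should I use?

Best answer: Check the acquisition before relaxing the threshold. On a Fusion, HCD fragments above roughly five times the scan's first mass can be poorly detected. Starting at 50 works on a Q Exactive, but here it gives a useful range ending near 250, well short of the 750 suggested by the familiar fifteenfold rule. Protonated kaempferol and quercetin, at 287 and 303, lie beyond that, as do the heavier sugar-loss ions. No threshold can link spectra through peaks that were never recorded.

The ratio is approximate, its support is limited, and labs report mixed results, so confirm it as you rebuild the method.

1. Set a provisional fixed first mass of 85, which should serve fragments up to about 425.

2. Divide your heaviest essential fragment by five. Keeping rutin's ion at 465 suggests trying about 93 as well.

3. Inject phenylalanine, chlorogenic acid and rutin with starts of 50, 70, 85 and 100, plus your calculated value. Leave collision energy and ion filling settings unchanged.

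4. Compare the absolute intensities of heavy fragments and surviving precursors. Anything that recovers as the start rises was being lost to the scan range. Take the lowest start that keeps your aglycone and sugar-loss ions.

5. If you also need amino acid fragments at 70, 72 or 84, add and validate a separate injection starting at 50 for precursors below about 250.

6. Now tune the energy, beginning with stepped normalized values of 10, 30 and 50%. Aim for a precursor at 15–45% of the base peak.

7. View your spectra head-to-tail against references over their shared range. Judge the glycosides separately, since good matches for small compounds can conceal the loss.

If the heavy ions recover, reacquire the extracts and rebuild the network before adjusting its threshold.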